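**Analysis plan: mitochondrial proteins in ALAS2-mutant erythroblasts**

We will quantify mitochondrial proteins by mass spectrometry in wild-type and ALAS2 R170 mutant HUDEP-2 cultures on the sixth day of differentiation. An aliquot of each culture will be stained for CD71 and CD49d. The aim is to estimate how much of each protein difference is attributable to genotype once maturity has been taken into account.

Marker intensities arise from antibody bound to two surface proteins that normally decline as erythroblasts mature. They track stage only so long as nothing else moves them. In this heme-deficient line, both are below wild-type levels even though mature cells make up less of a stained preparation. Adjusting for marker intensity alone could therefore push the protein estimates in the wrong direction.

Each culture will also supply a May-Grünwald-Giemsa slide at harvest. We will assign cells to morphological stages, paying particular attention to nuclear condensation, and tabulate the proportions beside the marker values. Cells short of hemoglobin may merely look young, so we will not declare the slides correct by default.

Before any sorted fractions are described as matched, both genotypes will be grown in parallel, collected through one narrow CD71/CD49d gate, and compared for nuclear size with a DNA stain. A consistent difference will mean that the gate fails to match nuclear maturation.

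Wherever slides and markers rank the cultures oppositely, we will report protein changes as whole-culture differences, accompanied by both rankings, and make no claim of stage independence.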